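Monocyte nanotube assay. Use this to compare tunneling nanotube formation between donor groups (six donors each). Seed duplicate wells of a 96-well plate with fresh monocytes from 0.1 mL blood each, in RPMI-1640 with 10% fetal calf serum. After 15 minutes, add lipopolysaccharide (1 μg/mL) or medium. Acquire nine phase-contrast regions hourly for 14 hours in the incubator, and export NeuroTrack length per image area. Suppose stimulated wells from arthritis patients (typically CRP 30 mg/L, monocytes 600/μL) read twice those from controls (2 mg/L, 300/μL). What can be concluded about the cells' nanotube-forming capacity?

I notice that the wells are seeded by blood volume. At equal recovery, 0.1 mL gives about 60,000 monocytes from a patient and 30,000 from a control. NeuroTrack length per image area adds up structures across the field, so twice as many cells, each making the same length, would give twice the reading. That is the entire observed difference.

Could I just divide by cell count? That would give a ratio near one, but density also changes the opportunity to connect. Closer cells have more potential partners, while their connections may be shorter or harder to see, so the relationship need not be linear. Subtracting the medium wells doesn't solve this either, because the LPS-induced increment also depends on cell number. The higher CRP shows inflammation, but tells me nothing directly about nanotubes.

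I would conclude that these data do not show greater nanotube-forming capacity in arthritis monocytes. The likeliest explanation is twice as many cells with broadly similar output per cell. To compare capacity, I'd seed equal numbers of viable monocytes, confirm similar attached densities in the images, and report length per cell or the percentage of connected cells at matched density.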